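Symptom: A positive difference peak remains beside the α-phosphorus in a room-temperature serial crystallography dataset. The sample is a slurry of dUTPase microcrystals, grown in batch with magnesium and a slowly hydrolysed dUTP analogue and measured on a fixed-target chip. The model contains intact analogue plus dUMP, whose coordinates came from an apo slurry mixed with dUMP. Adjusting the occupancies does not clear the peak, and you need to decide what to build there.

Remedy: Replace the product reference before building an intermediate. Product formed in place can keep its inverted phosphate, with the new oxygen on the attack axis, even without ordered magnesium or leaving group. Added dUMP can relax and leave that site empty.

Age some of the original slurry without fresh analogue. Collect chips until omit maps lose the β- and γ-phosphates but retain the monophosphate. Build that product from its density and use it in the mixture. This behaviour is documented for one enzyme, so superpose both references and check which puts an oxygen in your peak.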